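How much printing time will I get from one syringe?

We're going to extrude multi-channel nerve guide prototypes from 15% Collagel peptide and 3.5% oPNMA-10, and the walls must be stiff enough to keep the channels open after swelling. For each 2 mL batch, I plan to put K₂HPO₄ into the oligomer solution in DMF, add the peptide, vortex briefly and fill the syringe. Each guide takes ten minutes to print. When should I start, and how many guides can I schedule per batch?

The swollen stiffness of this material depends on how the phosphate is mixed in, so settle that before you schedule anything. In hand-cast gels, adding peptide last with a brief vortex gives a weaker product than premixing peptide and phosphate. Since your channels need firm walls, prepare the ink this way.

1. Combine 900 µL of 33.3% aqueous peptide with 100 µL of 1.04 M K₂HPO₄.
2. Mix thoroughly for at least 30 s, continuing until the white precipitate has disappeared. This is the step to take care over.
3. Only then mix in 1 mL of 7% oligomer in DMF, and load the syringe.

Expect to wait about 12 minutes before the ink is printable. Gelation speed varies with the base, so take your cue from a test strand and begin once it holds its shape.

From that point you have at least 70 minutes of printing. Schedule six guides per syringe, which leaves some time for changeovers, and start every batch from a clear peptide and phosphate premix.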